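## Low-scoring *L. zeae* calls in probiotics

When colonies from probiotic supplements are spotted directly for MALDI-TOF, some *Lacticaseibacillus rhamnosus* isolates come back as *L. zeae* with scores of 1.700–1.999. Reading these as *L. zeae* or its relative *L. casei* gives the wrong species, and stopping at genus leaves the isolate unmatched to the label. Discounting *L. rhamnosus* because it is absent from the best matches is unsafe: an isolate can miss its own species despite many reference spectra.

## Resolve the call by PCR

Restreak on MRS and grow anaerobically at 37°C for 72 h. Suspend colonies in 0.4 ml TE, then add 0.1 ml TE containing 5 mg lysozyme and 5 μl mutanolysin (2,500 U/ml). Incubate for 1 h at 37°C, pellet, and extract DNA.

Use primers PrI/RhaII, which amplify *L. rhamnosus* but not *L. zeae*. Run 20 μl reactions containing buffer, 0.5 μM primers, 0.1 mM dNTP, 0.025 U/μl Taq and 2 μl DNA, with the primers' published MgCl₂ and cycling conditions. Include positive and negative controls, and read on 1.2% agarose.

Expect nearly all such isolates to be positive. Assign positives to *L. rhamnosus* and confirm with a second species-specific PCR, since 16S sequencing does not reliably separate these species. For negatives with amplifiable DNA, test for *L. casei* and *L. paracasei*, keeping true *L. zeae* in mind.

## Why it happens

MALDI-TOF returns the nearest library spectrum, and these species have similar protein profiles. That similarity and uneven library coverage may contribute, but why the isolates miss their own entries is unknown. PCR resolves the call whatever the cause.

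## Where it applies

The pattern holds for direct spotting on a Microflex LT with the stock Biotyper 3.1.66 library, in supplements labelled as containing *L. rhamnosus*. It may reflect only a few commercial strains. Other libraries, full protein extraction and other sample sources are untested, so treat a weak *L. zeae* call there as unresolved until DNA testing identifies it.

Most *L. rhamnosus* isolates from supplements are named correctly, and calls scoring 1.700–1.999 for species other than *L. zeae* and *L. casei* almost always hold. An *L. casei* call can also be *L. rhamnosus*, even above 2.0, though this rests on few isolates.

## The default

Treat a directly spotted supplement isolate called *L. zeae* at 1.700–1.999 as probable *L. rhamnosus*, and run the *L. rhamnosus* PCR first.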